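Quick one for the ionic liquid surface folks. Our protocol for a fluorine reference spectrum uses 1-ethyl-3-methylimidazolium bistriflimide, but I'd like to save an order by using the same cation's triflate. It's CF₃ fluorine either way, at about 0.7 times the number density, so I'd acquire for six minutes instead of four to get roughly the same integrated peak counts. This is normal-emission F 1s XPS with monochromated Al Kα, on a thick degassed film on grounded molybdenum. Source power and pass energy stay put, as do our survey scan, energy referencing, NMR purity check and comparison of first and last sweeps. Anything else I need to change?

Triflate carries three fluorines against bistriflimide's six, but its ion pair occupies only about three quarters of the volume, so the density ratio of 0.7 is right. Multiplying by six minutes over four gives about 1.05 times the original counts.

If I got the expected single F 1s peak at about that area, what could be misleading me? A fluorinated contaminant could overlap it, but the NMR check covers bulk impurities and the survey would reveal substantial foreign surface material, just as before. Beam damage could also contribute to a respectable-looking peak, and the exposure is now half as long again. However, the comparison of first and last sweeps will span that longer exposure, so the existing procedure already tests it. Both anions have CF₃ bound to sulfonyl sulfur, and I see no reason to expect a drastically different sensitivity or a large chemical shift.

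If the peak instead came out unexpectedly weak, I would think about surface structure. Bistriflimide tends to point its CF₃ groups toward the vacuum, and triflate need not populate the outermost layer to the same degree, so counts may not follow bulk density exactly. At grazing emission that could matter considerably. At normal emission with Al Kα, the roughly 800 eV photoelectrons sample several nanometres, covering multiple ion layers, and the ethyl chain is too short to form an appreciable hydrocarbon overlayer. I would expect a modest departure, compatible with wanting roughly equal counts.

A broad or drifting peak would suggest charging, perhaps from freezing, but this triflate is also liquid at room temperature, has comparable ionic conductivity and sits on grounded metal. Its vapour pressure is negligible, so the thick film will stay and keep the molybdenum covered. The longer acquisition collects more background, which slightly lowers precision at equal peak area, but that hardly matters for such a strong line.

Use the triflate and acquire for six minutes. Nothing else needs changing.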